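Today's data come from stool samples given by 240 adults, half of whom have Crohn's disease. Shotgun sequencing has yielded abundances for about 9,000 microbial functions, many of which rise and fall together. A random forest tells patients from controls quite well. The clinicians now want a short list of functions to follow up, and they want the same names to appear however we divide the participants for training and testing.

You might reach for SHAP to rank these functions. But demanding agreement across splits means that one missed cutoff eliminates a candidate. Averaged Gini importance tends to select more reproducibly, while SHAP can leave you nothing at similar accuracy.

So make ten train/test splits. In each training set, fit 20 forests with different seeds and held-out validation subsets, and average their normalized Gini importances. Sort them downward, join the curve's ends with a line, and keep everything ranked above the point farthest below that line, the knee. Refit on the survivors for up to five rounds, recording median AUC and the functions common to all ten splits.

Begin with the round that scores best. If its list is tiny, look earlier, because easily separated groups let a few functions sustain accuracy while informative ones get pruned.

Check that test AUC stays near the unpruned model's, and confirm the list in new patients, since reproducible need not mean true. Results vary between laboratories, so compare both metrics' selection frequencies on your own identical splits.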